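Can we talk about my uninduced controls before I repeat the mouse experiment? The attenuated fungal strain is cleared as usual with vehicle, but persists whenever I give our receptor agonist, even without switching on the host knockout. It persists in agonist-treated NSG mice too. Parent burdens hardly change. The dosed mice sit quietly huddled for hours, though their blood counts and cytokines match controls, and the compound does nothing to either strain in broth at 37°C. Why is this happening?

My best bet is that the agonist makes the mice hypothermic, relieving a temperature-sensitive defect in your strain. Hours of huddling fit, as do the unchanged parent and persistence without the knockout or lymphocytes. Broth at 37°C would miss this entirely.

Dose a few uninfected mice with agonist or vehicle and measure core temperature at baseline, 30 minutes and hourly until recovery. Meanwhile, spot both strains at 30, 33, 35, 37 and 39°C. If the mice cool into a range where the mutant recovers, repeat with agonist and vehicle groups at both room temperature and about 30°C, confirming that warming restores core temperature. Clearance returning in warmed, dosed mice would largely settle it. If warming isn't enough to hold their temperature, try a lower dose.

If they never cool, the agonist may be impairing phagocytes. NSG mice retain neutrophils and macrophages, and normal counts don't establish normal function, so test killing ex vivo. Less likely, reduced eating and drinking is changing tissue conditions, which weights, blood glucose and pair-fed controls would help reveal.

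Uninduced mice still have the gene, so if your knockout targets this receptor, the effect could well be on target. Include induced mice in the temperature pilot to find out, and tell your vet about the huddling before dosing again.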